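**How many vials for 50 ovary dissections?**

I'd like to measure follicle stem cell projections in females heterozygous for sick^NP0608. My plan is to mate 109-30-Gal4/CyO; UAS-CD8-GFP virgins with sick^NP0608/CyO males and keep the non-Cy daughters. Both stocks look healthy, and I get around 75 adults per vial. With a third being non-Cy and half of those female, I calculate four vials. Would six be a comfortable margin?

**Best answer:** Expect essentially no such daughters, even from sixty vials. 109-30-Gal4 is itself an insertion in *sickie* (*sick*), and it fails to complement the lethal sick^NP0608. Your intended heterozygotes would have two impaired copies. The parents look fine because CyO supplies a working one.

Here is the order I would work in.

1. Establish the driver's host gene before calculating yield. Yours is known. For an unmapped driver, use splinkerette PCR: cut genomic DNA with BstYI, ligate adaptors, perform two nested PCR rounds and sequence the flank.
2. Confirm the location by complementation against a lethal allele and by comparing expression with an independent Gal4 insertion in that gene. Both support *sick* for 109-30.
3. Pilot any substitute allele. The known failure concerns one allele and comes without progeny counts or a lethal stage, so escapers are possible and other alleles may differ. With full viability, the chance of no non-Cy flies among n adults is (2/3)^n. If you see none, their frequency is below roughly 3/n with 95% confidence.
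4. Expand only a cross whose desired class survives. At viability v relative to curly siblings, that class makes up f = v/(2 + v) of adults. You need 2N/(Af) vials for N females at A adults per vial. Your four vials assumed v = 1, and the requirement grows without limit as v approaches zero.
5. Redesign this cross. Use 109-30-Gal4 to express *sick* RNAi alongside your membrane GFP, restricting knockdown with temperature-sensitive Gal80 or marked clones. If you only want expression patterns, cross each Gal4 line to the reporter separately.

Put 109-30-Gal4 in your controls too. Reducing *sick* shortens these projections and raises differentiation markers, so the driver's own impaired copy could matter for your measurement.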